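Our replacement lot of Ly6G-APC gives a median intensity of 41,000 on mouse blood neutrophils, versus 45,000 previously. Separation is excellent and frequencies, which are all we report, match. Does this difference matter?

No, that difference doesn't matter. A drop of about 9% is within ordinary variation between antibody lots, or even between days, and with excellent separation and matching frequencies, your results are unaffected. Note the new lot number and changeover date, and carry on at the same dilution.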